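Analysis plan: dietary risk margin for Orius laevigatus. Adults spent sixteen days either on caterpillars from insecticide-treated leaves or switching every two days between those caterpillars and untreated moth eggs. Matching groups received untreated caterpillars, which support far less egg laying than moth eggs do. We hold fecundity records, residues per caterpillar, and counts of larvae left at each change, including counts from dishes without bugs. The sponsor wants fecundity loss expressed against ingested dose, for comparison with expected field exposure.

Dose will be derived from the larval counts. Assigning the alternating group half the exclusive dose would probably overstate its exposure, because bugs recently fed on eggs can largely wait out two days of poor prey. That error would make the insecticide look safer per unit eaten.

1. Correct larval losses using the predator-free dishes, and express them per living bug.
2. Calculate B, consumption per two days on treated caterpillars alone.
3. Divide the alternating group's consumption per caterpillar period by B to obtain r.
4. Calculate relative dose as r × f, where f, the fraction of time with caterpillars, is 0.5.
5. Plot fecundity loss against that dose, comparing each group with its matching untreated control.

An r near 0.3 would mean 15% of the exclusive dose. Evidence for that value is narrow, so our counts take precedence. The conversion assumes that both groups consume carcasses equally completely.

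A milder effect under alternation will not by itself be read as tolerance. Exclusive feeding remains the worst case for the risk margin.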